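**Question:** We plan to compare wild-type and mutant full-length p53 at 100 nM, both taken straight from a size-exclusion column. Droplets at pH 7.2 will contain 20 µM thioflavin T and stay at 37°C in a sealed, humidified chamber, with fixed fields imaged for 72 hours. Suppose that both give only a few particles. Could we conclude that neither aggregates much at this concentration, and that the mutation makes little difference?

**Best answer:** The usual objection would be that you haven't waited long enough, but 72 hours is generous when differences at 100 nM can emerge in about eight.

My concern is that every sample, including the reference, develops in contact with the reporter. Reporters act on what they bind, so a matched comparison may simply compare two treated samples. In engineered heart tissue, the calcium sensor GCaMP6f slightly weakens healthy tissue but strengthens a calcium-handling mutant, probably by relieving stress. Both carry the sensor, yet much of their difference disappears.

Your reporter is thioflavin T, at a 200-fold excess over protein. At 10 or 20 µM it suppresses aggregation of dilute p53, possibly by binding species on their way to becoming aggregates. Sparse fields would understate aggregation and might conceal a difference between variants, so neither conclusion would follow.

Use the lowest dye concentration that detects particles, starting at 1 µM, where p53 assembly is not significantly affected. For each variant, incubate 100 nM protein with 0, 0.5, 1, 5 and 10 µM dye. Bring all to the same concentration at the end, so that brighter staining cannot disguise inhibition, and compare counts, areas and intensities. Then compare variants at the lowest usable dose that matches their dye-free reactions.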